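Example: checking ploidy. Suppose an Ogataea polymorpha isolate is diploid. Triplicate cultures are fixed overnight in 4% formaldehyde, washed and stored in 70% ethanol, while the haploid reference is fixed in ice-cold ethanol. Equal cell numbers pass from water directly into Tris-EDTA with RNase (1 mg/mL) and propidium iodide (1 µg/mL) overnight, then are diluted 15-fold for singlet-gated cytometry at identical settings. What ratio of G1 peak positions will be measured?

A diploid G1 cell contains twice the DNA of a haploid one, but fluorescence doubles only if both bind dye equally per unit of DNA. The standard propidium method relies on ethanol-fixed cells, whose chromatin remains accessible and whose RNA is readily digested.

Only the reference meets that condition. Overnight formaldehyde crosslinks chromatin, restricting the unwinding needed for intercalation and lowering fluorescence. Storage in ethanol does not undo this, and there is no heated reversal or protease step. A loss of just a quarter would turn a ratio of 2 into 1.5, and a loss of half would make the diploid look haploid. Losses of that order are plausible after such long fixation, and equal cell numbers and identical settings cannot correct them.

Crosslinked RNA may also resist digestion and add background. With overnight RNase, this is more likely to broaden the peak than to restore the missing signal.

The measured ratio will therefore most likely be well below 2, perhaps roughly 1 to 1.5, although the exact value cannot be predicted. The isolate could be misread as haploid or aneuploid. Fresh cultures of both strains should be fixed in ethanol and stained in parallel, which should give a ratio near 2.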